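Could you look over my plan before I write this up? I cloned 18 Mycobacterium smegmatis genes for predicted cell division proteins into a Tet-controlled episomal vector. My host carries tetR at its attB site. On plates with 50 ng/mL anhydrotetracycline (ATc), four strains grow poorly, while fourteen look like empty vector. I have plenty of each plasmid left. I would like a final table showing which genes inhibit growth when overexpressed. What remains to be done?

Your main remaining job is to transform all 18 plasmids into M. smegmatis that has no TetR. A protein inhibits growth only above some threshold, and ATc does not always release the promoter completely. Some of your fourteen may therefore never have reached their threshold. Raising the dose or weakening tetR expression cannot be trusted to fix this. With the repressor absent, failure to obtain colonies becomes a more sensitive readout.

First, prepare one batch of repressor-free competent cells and electroporate equal amounts of each plasmid. Run empty vector, a known inhibitor and a no-DNA control alongside them.

Second, put the same preparations into your TetR host without ATc. Normal yields show that the DNA is sound.

Third, plate dilutions on selective agar and calculate:

Relative efficiency = construct colonies per microgram ÷ empty-vector colonies per microgram in the same host.

Expect inhibitors around 0.001 or lower. A tenfold loss alone means little. Begin with a cutoff of 0.01, repeat independently, and retest borderline constructs. These guide values rest on few proteins, so adjust the cutoff to your own scatter.

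Fourth, spot tenfold dilutions of the TetR transformants on 0 to 50 ng/mL ATc, with intermediate doses to rank potency. Sample any liquid cultures within hours, since cells with lost or rearranged plasmids can dominate within a day.

Fifth, list a gene as inhibitory if either assay is reproducibly positive, and flag those detected only without TetR. Reserve "non-inhibitory at the expression achieved" for genes that transform and grow normally without TetR and also show nothing on induction.

Finally, sequence the promoter and insert from repressor-free transformants of the negatives. For those central to your argument, compare tagged protein with a known inhibitor by Western blot, since protein can be scarce even when transcript is present. Avoid labeling the hits "lethal", because missing colonies could reflect either death or arrest.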